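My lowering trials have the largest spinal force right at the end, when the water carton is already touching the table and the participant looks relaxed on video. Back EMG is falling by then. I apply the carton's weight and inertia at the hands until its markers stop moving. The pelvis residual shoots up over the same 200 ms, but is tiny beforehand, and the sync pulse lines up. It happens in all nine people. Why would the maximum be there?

The peak is almost certainly an artefact of applying the carton's load for too long. Once it touches down, the table progressively takes its weight and stops it, but your model assigns both forces to the hands, probably at full reach. This tends to inflate the peak and delay it. The force plates see the real unloading, so the mismatch appears in the pelvis residual while EMG falls.

1. The effect isn't consistent across labs, so confirm it in one trial. The extra vertical residual should roughly match the hand force you apply after contact.
2. Start unloading at first table contact, identified from video or carton height. Marker stillness comes too late because the carton rocks and the water sloshes.
3. Ramp the weight to zero over the handover, starting with about 100 ms, and omit inertia after contact. Check that ramps of 50 and 200 ms give similar peaks.
4. Filter the carton trajectory only up to contact, padding the end, so the impact doesn't smear backwards.

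The maximum should move earlier, probably to the braking phase or longest reach. The peak vertical residual should fall below 5% of peak net external force. Check the peak, since averages can hide a brief spike. If the residual persists, check whether participants lean on the carton or table.

If the handover remains uncertain, report the peak before contact and say that it may miss the task maximum. In future sessions, instrumented handles, or a force plate or load cell under the table, will measure the transfer directly. Do this before comparing these peaks with injury limits.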